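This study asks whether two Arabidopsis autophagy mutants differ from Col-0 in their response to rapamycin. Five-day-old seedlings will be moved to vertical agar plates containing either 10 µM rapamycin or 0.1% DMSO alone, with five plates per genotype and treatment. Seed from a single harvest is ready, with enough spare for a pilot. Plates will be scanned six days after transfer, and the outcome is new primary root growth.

Each final root length is built from six days of extension, and the drug need not act on all of them. On agar, inhibition by 10 µM rapamycin can vanish within a day or two, possibly through precipitation. Two inhibited days out of six leave only about a third of the effect in the total, compressing genotype differences. Evidence for this fading is limited, so the pilot will check it on our medium.

We will mark tips on the plate backs at transfer and every 24 hours, note any precipitate, and trace the segments from the final scan. For each genotype and day, we will calculate:

R = mean rapamycin increment / mean increment of that genotype on DMSO that day.

The pilot will fix one window for all genotypes. If R returns towards 1, we will use the early interval, probably days one and two, and report recovery time separately. If inhibition holds steady, totals will suffice.

Within that window, we will test the genotype-by-treatment interaction on log growth, with plate as a random effect. Full daily curves will accompany the test.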